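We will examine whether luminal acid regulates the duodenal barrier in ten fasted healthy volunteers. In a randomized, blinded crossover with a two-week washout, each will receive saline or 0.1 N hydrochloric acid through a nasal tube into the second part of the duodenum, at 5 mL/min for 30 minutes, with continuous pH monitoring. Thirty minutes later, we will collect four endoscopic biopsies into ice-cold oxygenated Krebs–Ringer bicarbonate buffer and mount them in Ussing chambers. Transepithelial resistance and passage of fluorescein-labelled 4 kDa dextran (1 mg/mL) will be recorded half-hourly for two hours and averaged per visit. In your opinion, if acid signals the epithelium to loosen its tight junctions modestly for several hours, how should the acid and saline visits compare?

Acid visits should show lower transepithelial resistance and greater dextran passage than saline visits. Looser junctions conduct ions more readily and admit more 4 kDa dextran, and an effect lasting several hours would span both biopsy collection and the two-hour recording.

A chemical burn would also make the tissue leaky, so the dose deserves a look. The infusion delivers 150 mL at about pH 1, or 15 mmol of acid over half an hour. That is roughly the output of a maximally stimulated stomach, arriving gradually in a segment protected by mucus and by mucosal, pancreatic and biliary bicarbonate. It is a strong but brief challenge, and a burn is unlikely in healthy volunteers. Any slight surface injury would begin resealing quickly and would not reverse the predicted difference.

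The expectation stands. Within participants, resistance should be modestly lower after acid, and cumulative dextran passage should rise more steeply. With ten volunteers and ordinary variation between biopsies, the paired averages should show this more clearly than any single pair.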